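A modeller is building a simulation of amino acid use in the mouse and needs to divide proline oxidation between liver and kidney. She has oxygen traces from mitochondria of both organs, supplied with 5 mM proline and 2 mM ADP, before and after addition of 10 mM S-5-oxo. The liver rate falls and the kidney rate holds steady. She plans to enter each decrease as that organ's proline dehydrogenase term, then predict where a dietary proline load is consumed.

Begin with what produces each trace. Let P be respiration that depends on proline dehydrogenase and B be the background, so the untreated rate is B + P. An inhibitor that removes a fraction f of P leaves B + (1 − f)P. Subtraction gives:

Decrease = f × P.

The decrease equals P only when f is one, and comparing organs requires similar values of f. For S-5-oxo under these conditions, f is appreciable in liver but near zero in kidney, for unknown reasons. The kidney decrease therefore vanishes even when P is large, and the model would wrongly send the whole load to liver.

She needs an inhibitor that works in both organs, and tetrahydro-2-furoic acid (THFA) does. She should repeat the recordings with 2, 5 and 10 mM THFA. Proline must stay at 5 mM, because it competes with the inhibitor and so changes f. Glutamate, malate and succinate must stay out.

Since inhibition may be incomplete, the decrease at 10 mM THFA is a lower bound on P. She should confirm enzyme inhibition in permeabilized mitochondria from each organ before using those bounds, and validate any extrapolation to the living mouse separately.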